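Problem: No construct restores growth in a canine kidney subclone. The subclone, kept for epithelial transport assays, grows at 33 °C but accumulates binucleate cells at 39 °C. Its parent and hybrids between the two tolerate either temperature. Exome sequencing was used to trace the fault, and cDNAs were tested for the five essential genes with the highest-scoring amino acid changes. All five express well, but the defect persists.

Possible cause: The cells may completely lack a protein required only in the heat. Selecting substitutions in essential genes would have excluded it.

Remedy: Reopen the homozygous and hemizygous calls unique to the subclone, including nonsense, frameshift and canonical splice variants. Remove any penalty for dispensability at 37 °C. Since the cells become binucleate, test genes for cytokinesis and neighboring processes next, retaining well-matched missense candidates. Evidence across cell types is thin, so verify a rescuing gene by disrupting it in the parent at 33 °C, then checking heat sensitivity and its reversal by re-expression.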